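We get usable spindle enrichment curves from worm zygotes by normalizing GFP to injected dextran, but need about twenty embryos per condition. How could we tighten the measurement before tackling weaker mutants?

I'd start by reanalyzing your movies without dividing by dextran. In worm zygotes it accumulates in the spindle region after nuclear envelope breakdown, so the division can hide weak enrichment and may add scatter.

Timing and region placement can also be improved in the movies you already have. Align the curves to nuclear envelope breakdown or anaphase onset, then average over a predefined window of 30 to 60 seconds to get one value per embryo.

- Use identical, fixed-size regions in both channels, placed without relying on GFP brightness, which would bias weak mutants. Avoid chromosomes and centrosomes.
- Subtract background, then take the spindle-to-cytoplasm ratio for GFP. This cancels expression level.
- If you need a reference for passive entry, try fluorescent polyethylene glycol (PEG). Dye and size may matter, so check that its own ratio settles near 1 before dividing by it.
- Keep any tracer bright enough that division adds little noise, and check bleed-through with single-label embryos.
- Take three to five planes about 1 µm apart to follow spindle drift, and apply flat-field correction.
- Standardize temperature, compression and the interval after injection, and run controls every session.

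To see where effort will pay, plot the recalculated values by day and mother. Frame-to-frame jitter calls for more light or averaging, while day-to-day shifts call for matched controls and including day in the analysis. If siblings cluster, use more mothers.

Stable differences between embryos may be biological, so calculate sample size from the remaining scatter. Cutting the standard deviation by 30% halves the embryos needed, but an effect half as large needs four times as many.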